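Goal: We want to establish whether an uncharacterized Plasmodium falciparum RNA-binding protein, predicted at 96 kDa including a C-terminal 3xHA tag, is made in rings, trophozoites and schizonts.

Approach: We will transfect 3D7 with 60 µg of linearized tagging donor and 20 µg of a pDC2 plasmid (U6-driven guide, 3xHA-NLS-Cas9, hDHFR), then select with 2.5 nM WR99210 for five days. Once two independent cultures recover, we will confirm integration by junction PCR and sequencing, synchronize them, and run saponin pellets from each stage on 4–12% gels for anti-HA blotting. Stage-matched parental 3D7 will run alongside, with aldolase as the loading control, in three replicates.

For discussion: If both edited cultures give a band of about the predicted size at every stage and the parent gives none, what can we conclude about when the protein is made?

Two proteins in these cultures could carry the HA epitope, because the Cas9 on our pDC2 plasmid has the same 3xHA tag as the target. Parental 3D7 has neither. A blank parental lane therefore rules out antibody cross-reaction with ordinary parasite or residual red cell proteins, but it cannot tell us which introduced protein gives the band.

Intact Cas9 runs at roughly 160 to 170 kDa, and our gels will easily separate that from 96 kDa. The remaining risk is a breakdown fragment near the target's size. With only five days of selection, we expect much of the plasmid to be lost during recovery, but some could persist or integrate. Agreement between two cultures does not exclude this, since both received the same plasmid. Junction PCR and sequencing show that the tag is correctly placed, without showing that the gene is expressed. Would the blot look any different if our protein were absent and a Cas9 fragment were present? It might not. Cas9 expressed across the cycle could give a band in both edited cultures, at every stage and in every replicate, with nothing in the parent. An upper band would warn us, but its absence would not exclude extensive breakdown. Even if our protein is real, a fragment need only fill in one otherwise empty stage to give us the wrong timing.

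We therefore could not yet assign the band to our protein or say when that protein is made. Before the time course, we should clone the edited cultures and choose correctly tagged clones that are negative for the Cas9 sequence by PCR. We should also image the whole membrane to confirm that nothing remains at the size of intact Cas9. If the 96 kDa band persists at all three stages in those clones, we can conclude that the protein is present throughout, although a blot cannot say when it was translated.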